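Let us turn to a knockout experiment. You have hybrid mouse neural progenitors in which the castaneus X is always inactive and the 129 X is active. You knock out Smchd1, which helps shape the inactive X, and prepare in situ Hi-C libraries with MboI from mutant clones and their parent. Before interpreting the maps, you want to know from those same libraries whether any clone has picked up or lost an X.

A quick tally of all reads could report an extra inactive X that does not exist. Cis pairs, those within one chromosome, can overcount the inactive X, perhaps because folding affects contact recovery. Can you just divide by the parent? No, because you have changed the folding, and the mutant may carry more bias than its control.

So throw out the cis pairs and count in trans. Take deduplicated pairs linking different chromosomes, require mapping quality of at least 30 on both sides, and remove pairs linking the two Xs. Genotype each end separately, since its mate cannot tell you its allele. Now divide the castaneus-to-129 ratio on the X by that ratio for the pooled autosomes, leaving out any clear outliers. Equal abundance gives about 1, and the scatter of similarly normalized autosomes tells you how close is close enough.

This rests on limited DNase Hi-C evidence, and MboI libraries may differ. Rerun the calculation on cis pairs to see your own bias, and confirm with genomic DNA if you can.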